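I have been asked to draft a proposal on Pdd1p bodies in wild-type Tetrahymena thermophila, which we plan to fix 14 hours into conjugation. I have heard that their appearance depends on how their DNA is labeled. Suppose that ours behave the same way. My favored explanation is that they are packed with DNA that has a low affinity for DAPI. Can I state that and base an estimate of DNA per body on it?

No, I can offer it only as a hypothesis. I can say firmly that these bodies are faint with DAPI, bright with an anti-DNA antibody and contain DNA, with hybridization placing Tlr1 inside them. Dense DNA and weak dye binding both remain unproven, since the antibody could be exaggerating DNA that elimination has cut or exposed. Its brightness therefore cannot give me an amount per body. I will drop that estimate, propose antibody staining backed by Tlr1 hybridization to show that DNA is present, and report relative staining.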